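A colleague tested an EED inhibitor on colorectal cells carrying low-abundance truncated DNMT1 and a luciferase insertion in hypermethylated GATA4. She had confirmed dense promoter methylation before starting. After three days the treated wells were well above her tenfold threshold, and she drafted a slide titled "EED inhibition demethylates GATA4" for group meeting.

The title goes beyond her measurement. With this DNMT1 defect, inhibiting EED, EZH2 or class I HDACs can produce that much light from a promoter that remains methylated, probably because the damaged protein no longer anchors repressors well. Her initial methylation check could not exclude this. She should bisulfite-sequence treated and vehicle samples, then repeat the dosing alongside parental cells, normalizing each line to its vehicle. Unchanged methylation and a weak parental response would favor chromatin-mediated derepression. Meanwhile, the slide should claim only reporter activation in the hypomorph.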